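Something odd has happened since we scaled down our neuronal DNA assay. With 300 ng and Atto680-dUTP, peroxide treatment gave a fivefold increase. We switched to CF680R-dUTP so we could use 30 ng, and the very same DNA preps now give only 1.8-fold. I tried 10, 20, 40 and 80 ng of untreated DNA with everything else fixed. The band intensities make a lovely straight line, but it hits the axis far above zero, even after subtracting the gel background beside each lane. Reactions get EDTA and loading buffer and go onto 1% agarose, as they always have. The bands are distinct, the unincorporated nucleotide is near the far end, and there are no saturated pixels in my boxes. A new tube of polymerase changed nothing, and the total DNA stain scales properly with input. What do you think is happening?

My best bet is that the CF680R-dUTP stock contains fluorescent impurities that run with your genomic DNA. Every lane would receive the same amount, giving a straight line with a high intercept. Subtracting the neighboring gel would miss it, even with distinct bands and the free nucleotide running safely ahead.

A constant background also explains the compression. If the true response is still fivefold, getting 1.8-fold requires about 80% of your untreated 30 ng signal to be background. Check whether your intercept is about that size, and whether subtracting it from both samples restores the ratio.

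The simplest fix is to pass every stopped reaction through a P30 gel-filtration spin column before loading. It retains small molecules while DNA flows through. Normalize to the DNA stain for recovery.

To check, run a complete reaction without DNA and one without polymerase, each with and without cleanup, and the nucleotide alone in loading buffer. Alongside, label 30 ng of untreated and peroxide-treated DNA with each dye, since dye and input changed together. A CF680R band without DNA or polymerase would confirm a reagent artifact. If nucleotide alone gives it, suspect the stock. If it needs reaction buffer, omit components individually, starting with any BSA. Less likely, a no-DNA band that requires polymerase and disappears with DNase means contaminating DNA in a shared reagent, so replace the buffer, nucleotides and water.

If dye background remains, repeat the P30 step or try bead or genomic DNA column cleanup. Spinning the stock hard or using two- to fourfold less may also help, but expect a new CF680R lot to need cleanup too. Atto680 is much dimmer, so if you return to it, use at least 100 ng and check each batch for the same problem.

Repeat the dilution series afterward, looking for a near-zero intercept and the fivefold response. I wouldn't rely on blank subtraction alone, because small errors in such a large blank will badly distort your ratios.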